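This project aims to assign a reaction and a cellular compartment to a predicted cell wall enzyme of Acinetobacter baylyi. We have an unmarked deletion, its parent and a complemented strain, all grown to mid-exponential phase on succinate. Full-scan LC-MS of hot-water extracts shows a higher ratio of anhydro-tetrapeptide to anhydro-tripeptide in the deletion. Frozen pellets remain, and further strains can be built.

The natural first move is to infer a missing cytoplasmic L,D-carboxypeptidase from that ratio. We will withhold that call, because a wall deprived of L,D-transpeptidase also sheds fragments richer in tetrapeptide. Three comparisons with the parent will decide the assignment.

1. We will integrate UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide in the existing scans. Abundant tetrapeptide precursor with reduced pentapeptide will support failed cytoplasmic trimming.
2. We will profile muramidase-digested sacculi from the pellets. Depletion of 3-3 cross-links, tripeptide stems and glycine-exchanged stems will support a periplasmic transpeptidase.
3. We will remove ampG from both backgrounds and analyze cells and spent medium. Blocking import should erase an anhydro-tetrapeptide difference that arises in the cytoplasm and preserve one that arises earlier.

Signal-peptide prediction and an intact, functional fluorescent fusion will check location. Purified protein will be tested beside a known carboxypeptidase, which should shorten disaccharide-tetrapeptide and spare pentapeptide.

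These expectations rest on limited evidence from one species, so we set no numerical cutoffs. If the comparisons conflict, we will report reaction and compartment as unresolved.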